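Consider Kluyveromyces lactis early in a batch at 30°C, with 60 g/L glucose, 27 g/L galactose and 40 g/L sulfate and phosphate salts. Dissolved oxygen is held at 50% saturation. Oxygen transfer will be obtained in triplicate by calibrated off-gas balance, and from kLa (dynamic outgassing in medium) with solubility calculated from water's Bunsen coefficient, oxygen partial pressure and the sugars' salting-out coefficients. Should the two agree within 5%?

The off-gas balance counts the oxygen that disappears from the gas stream and needs no solubility value. The other route multiplies kLa by the driving force, which at 50% saturation is half the saturation concentration, C*. Agreement therefore depends on whether the calculated C* describes this medium.

The calculation corrects for 87 g/L of sugars but omits 40 g/L of salts. That is roughly 0.3 M salt, and sulfates and phosphates salt out oxygen strongly, with Sechenov constants of roughly 0.2 to 0.3 L/mol on a base-ten scale. The logarithm of solubility falls by a further 0.06 to 0.09, making true C* roughly 13 to 19% lower than calculated. Staying within 5% would require an effect about a third of that size or less, which is unlikely for these ions.

It might seem that measuring kLa in the medium absorbs this error. However, dynamic outgassing yields a rate constant from the fractional approach to saturation, so it captures the salts' effect on bubbles and diffusion while revealing nothing about absolute solubility. Probe calibration does not help either, because the probe senses partial pressure. Saturation and actual concentrations are overestimated by the same factor, and so is their difference.

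The off-gas balance has its own weakness early in a batch, when oxygen depletion may be small. A drop of 0.2 percentage points measured to 0.01 already carries 5% uncertainty. This could blur the comparison, depending on biomass and airflow, but would not remove the solubility bias.

The two should not be expected to agree within 5%. The kLa route will probably read roughly 15 to 25% high, consistently across the triplicates. Adding ion-specific salting-out terms for the actual recipe, or measuring absolute oxygen solubility in the medium, should bring it much closer to the off-gas value.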